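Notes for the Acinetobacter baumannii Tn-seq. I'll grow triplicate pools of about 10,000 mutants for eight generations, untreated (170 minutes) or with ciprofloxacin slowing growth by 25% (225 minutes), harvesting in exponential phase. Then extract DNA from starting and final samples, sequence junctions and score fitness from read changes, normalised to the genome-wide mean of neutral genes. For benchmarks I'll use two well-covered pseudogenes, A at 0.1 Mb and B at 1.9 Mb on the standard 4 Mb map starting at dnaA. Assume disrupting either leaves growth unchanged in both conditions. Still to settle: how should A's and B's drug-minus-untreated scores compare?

Your cells are still replicating when harvested, so junction reads count chromosome copies as well as cells. With doublings every 21 to 28 minutes, A, beside the origin, has more copies per cell than B, near the terminus. That bias cancels only if both conditions have the same gradient, and a genome-wide mean cannot remove it.

The origin-to-terminus ratio is about 2^(C/τ), where C is replication time and τ is doubling time. Slower growth alone would flatten it, but ciprofloxacin traps gyrase and topoisomerase IV on DNA, stalling forks while initiation continues. The gradient steepens if C lengthens by more than about a third, which is likely when replication damage is what slows growth. As a rough illustration, a 1.5- to 2-fold steeper gradient over eight generations separates the scores by 0.07 to 0.13.

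I would expect A's drug-minus-untreated score to exceed B's, with A falsely positive and B falsely negative, although both are neutral. Normalise each sample against a local running median or smooth positional fit of neutral insertions, and confirm the gradient's direction and size by shotgun coverage of the same DNA. Both benchmarks should then sit near zero.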